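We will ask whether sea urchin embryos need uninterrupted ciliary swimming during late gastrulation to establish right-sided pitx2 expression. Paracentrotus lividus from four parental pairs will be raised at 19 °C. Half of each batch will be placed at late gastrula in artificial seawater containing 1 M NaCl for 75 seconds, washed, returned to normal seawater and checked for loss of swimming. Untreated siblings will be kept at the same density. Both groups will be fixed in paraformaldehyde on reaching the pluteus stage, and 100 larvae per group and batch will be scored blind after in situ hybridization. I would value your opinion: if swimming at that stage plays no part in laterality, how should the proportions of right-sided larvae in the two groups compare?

Let's put the sizes and times side by side. Seawater holds roughly 0.5 M NaCl, so we are about doubling the osmotic strength for 75 seconds. The cells lose water, shed their cilia and recover their volume within minutes of washing. Cilia roughly 20 µm long regrow at a few tenths of a micrometer per minute, so swimming should resume within an hour or two. The pluteus stage is roughly a day away.

Could the shock itself disturb pitx2 through injury or delay? To shift the proportions, it would have to kill selectively, disrupt patterning or leave larvae too young to express the gene. A pulse this brief is a standard, well-tolerated way to deciliate sea urchin embryos. Even a delay of a couple of hours is small against the remaining development, and fixing both groups on reaching pluteus absorbs it. Right-sided pitx2 expression also persists, so we aren't trying to hit a narrow peak.

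We should also ask whether we disturb something besides swimming, such as cilia in the archenteron that might help choose the side. That would matter most before the choice is made. By late gastrula, right-sided nodal expression is already appearing, and its feedback loop should carry it through a short interruption. A substantial effect by this route is therefore unlikely, although we would need to revisit it if sidedness did change.

So if swimming at that stage plays no part, we expect about the same proportion of right-sided larvae in both groups, with a large majority right-sided and each treated batch tracking its siblings. If controls were 90% right-sided, for example, treated larvae should also be near 90%, with differences of roughly four percentage points per batch arising from sampling alone. That result would show that uninterrupted swimming in late gastrulation is dispensable, while leaving open an earlier role for cilia.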